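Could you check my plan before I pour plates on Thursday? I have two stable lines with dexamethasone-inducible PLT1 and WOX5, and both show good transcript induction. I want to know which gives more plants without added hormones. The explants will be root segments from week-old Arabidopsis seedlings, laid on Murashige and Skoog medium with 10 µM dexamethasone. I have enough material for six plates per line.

Most people would start by mixing the inducer into the medium, and for your material that is the right choice.

It causes trouble in stable PLT1/WOX5 tomato, where leaf explants on 10 µM dexamethasone become covered with globular structures that develop no further. There, the remedy is an alginate bead loaded at 10 µM and set on the upper leaf surface, which yields fewer embryos but lets some become plants. You are using Arabidopsis roots, which regenerate on dexamethasone medium, so beads would be needless work.

Pour the plates as planned. You can leave the roots on inducer continuously, or give them five to seven days and then move them to medium without it. Use the same schedule for both lines, match the segments for length and position along the root, and add solvent-only plates for each line.

Follow the cultures through to rooted plants and compare the number per starting segment, treating each plate as a replicate. Repeat with a fresh sowing before you settle on a line.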